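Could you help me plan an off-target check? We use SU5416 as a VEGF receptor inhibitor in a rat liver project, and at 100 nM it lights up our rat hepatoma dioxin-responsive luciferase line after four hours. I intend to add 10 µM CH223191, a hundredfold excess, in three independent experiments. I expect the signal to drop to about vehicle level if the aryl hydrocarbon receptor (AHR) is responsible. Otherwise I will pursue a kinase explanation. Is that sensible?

Expect the combination to read close to SU5416 alone, even if AHR drives the whole signal. Retention of 80 to 100% is a fair planning guess. CH223191 works poorly against this ligand, and with a binding IC50 near 2 nM, your dose may be saturating. Your rule could therefore send you after kinases for no reason. The evidence is narrow and labs disagree, so check your line as follows.

1. Run a time course and dose-response curve, since the response can vanish by 24 hours.
2. Titrate CH223191 against fixed SU5416, with 1 nM TCDD in parallel.
3. Titrate SU5416 to below its EC50, with and without 10 µM antagonist. Inhibition only at low doses suggests competition, while little shift anywhere suggests selectivity. If TCDD also escapes, fix the assay.
4. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle). Allow about 16 × (SD / difference)² independent replicates per group for 80% power at 5% significance, or report a confidence interval.
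5. Decide dependence by comparing AHR-deficient cells with wild-type or restored cells, then confirm in cells lacking its partner ARNT.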